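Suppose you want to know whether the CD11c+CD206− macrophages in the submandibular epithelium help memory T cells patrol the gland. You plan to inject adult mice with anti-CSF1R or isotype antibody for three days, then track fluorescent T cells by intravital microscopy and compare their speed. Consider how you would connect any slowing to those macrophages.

**Which cells will the antibody remove?**

CD11c+CD206− macrophages drop sharply. CD206+ macrophages largely persist in some hands and fall markedly in others, so allow for losing both.

**How do you find out what your injections do?**

Pilot that exact regimen against isotype, with three or four mice per group. Count each subset by bead-based flow cytometry and in sections. Percentages can hide losses because the CD45+ total also shrinks.

**What if both fall and the T cells slow?**

Neither subset alone can take the credit. Report the slowing as an effect of treatment that depleted both.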